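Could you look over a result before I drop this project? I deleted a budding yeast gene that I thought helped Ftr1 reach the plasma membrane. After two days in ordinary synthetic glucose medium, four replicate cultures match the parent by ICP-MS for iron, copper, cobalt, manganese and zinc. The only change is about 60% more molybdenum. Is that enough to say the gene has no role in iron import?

Keep the project. In nutrient-sufficient yeast, faulty high-affinity iron uptake can raise molybdenum while those five metals hold steady. Suspect iron deficiency first, possibly from inadequate copper supply, and mitochondrial trouble second.

This pattern has thin support, from synthetic medium only, so rerun your strain beside ftr1Δ and ctr1Δ. Count low Fe or Cu as leads too, since uptake mutants show those in other labs. Then test chelator sensitivity and iron-regulon induction, and see whether added iron or copper normalizes Mo. Check respiration on glycerol with and without each supplement.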